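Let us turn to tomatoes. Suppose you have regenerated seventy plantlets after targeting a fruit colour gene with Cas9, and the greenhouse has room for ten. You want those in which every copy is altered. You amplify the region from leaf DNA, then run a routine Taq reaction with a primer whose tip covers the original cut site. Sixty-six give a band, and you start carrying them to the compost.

Put them back. With 1.5 mM magnesium chloride, Taq can copy small-indel alleles despite the mismatched primer. Calibrate on wild type and known one-base mutants, varying both annealing temperature and magnesium. In plants, 62–65 °C for 16–30 cycles may be enough, but experience varies between laboratories, so test your own locus. Alongside, step magnesium finely through 0.8–1.0 mM. That narrow range can keep mutants blank through 45 cycles while revealing roughly 1% wild type. Rescreen where only wild type reliably amplifies, and sequence the blank plantlets whose first PCR worked.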